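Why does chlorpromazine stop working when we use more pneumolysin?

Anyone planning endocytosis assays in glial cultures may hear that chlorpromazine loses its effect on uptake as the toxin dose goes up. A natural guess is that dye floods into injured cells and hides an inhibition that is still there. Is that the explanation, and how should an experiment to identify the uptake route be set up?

The effect is real. Chlorpromazine inhibits pneumolysin-induced endocytosis in glia at a low toxin dose, whereas at higher doses it increases cytotoxicity and inhibition is lost. Why it is lost has not been settled. Injury may hide the inhibition, but a stronger stimulus might also overpower the drug or bring in a second route. The procedure is the same in each case.

1. **Set pneumolysin to about 1 hemolytic unit per ml.** The drug does reduce uptake here, so this choice does more for the experiment than any other. You need not reproduce the high-dose failure first.

2. **Plate vehicle, drug, toxin and drug-plus-toxin groups.** Validating each reagent separately leaves out the very condition in which the added injury appears.

3. **Score permeabilization while uptake is under way.** Calculate propidium iodide-positive cells over total cells, and compare the double treatment with both single ones. This tells you the state of the cells when they produced the signal.

4. **Run a transferrin control.** A drop in this known clathrin cargo shows that the drug is active in your cultures.

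5. **Scale each trace to its first value, then to its toxin-free partner.** Toxin pairs with vehicle, and drug plus toxin pairs with drug alone. This handles changes in basal uptake, but it cannot rescue a run with combined damage.

6. **Follow up any failure to inhibit.** Where the double treatment adds damage, the result is inconclusive, so repeat both assays with less toxin. Where it adds none, the route is still not excluded, so try a lower dose or an unrelated clathrin inhibitor.

7. **State the dose with the conclusion.** A low-dose result does not tell you the route at a high dose. When uptake falls and damage holds steady, report support for clathrin-mediated uptake at the dose you tested.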